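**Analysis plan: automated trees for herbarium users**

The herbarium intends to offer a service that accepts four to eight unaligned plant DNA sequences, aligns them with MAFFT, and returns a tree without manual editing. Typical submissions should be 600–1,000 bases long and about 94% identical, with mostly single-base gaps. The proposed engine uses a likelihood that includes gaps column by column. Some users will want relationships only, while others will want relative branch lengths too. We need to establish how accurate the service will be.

The natural first test is to feed simulated alignments straight to the tree engine. That bypasses alignment error, which can decide the comparison. On small simulated trees near 94% identity, ClustalW turns dnamlε's clear advantage in branching order into a tie or slight loss, although roughly a tenth less error remains on a score that includes relative lengths. We think the aligner is crowding unrelated bases into common columns. Whether MAFFT and our engine pay the same price is what our validation must settle.

We will simulate 400 families for each representative combination of length, divergence, gap-size distribution and tree shape, including trees with two long non-sister branches. Every family will be stripped of gaps and submitted through the production MAFFT step. Each resulting alignment will be analyzed with indels modeled and with gaps missing, then scored against its source tree, once for topology and once for topology plus relative lengths.

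Each of the two outputs will launch with gaps as missing unless the indel model beats that setting, beyond sampling error, on the corresponding score.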